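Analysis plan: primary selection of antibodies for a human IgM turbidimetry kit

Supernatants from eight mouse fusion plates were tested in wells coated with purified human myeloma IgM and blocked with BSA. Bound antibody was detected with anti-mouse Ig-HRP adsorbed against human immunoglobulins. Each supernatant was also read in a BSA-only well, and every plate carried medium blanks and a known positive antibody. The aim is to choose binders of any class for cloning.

Hits will be called from the existing anti-mouse Ig readings. Mouse IgM can score regardless of specificity when an anti-human IgM capture serum is present to bind it. Here the antigen sits directly on the plastic, so that route is absent and a parallel protein G screen is unnecessary.

We will accept plates whose controls perform as expected, subtract the medium blank, and select supernatants that read clearly above both background and their own BSA well. Selected cultures, including IgM secretors, will be retested, cloned and checked against other human IgM samples and human IgG.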